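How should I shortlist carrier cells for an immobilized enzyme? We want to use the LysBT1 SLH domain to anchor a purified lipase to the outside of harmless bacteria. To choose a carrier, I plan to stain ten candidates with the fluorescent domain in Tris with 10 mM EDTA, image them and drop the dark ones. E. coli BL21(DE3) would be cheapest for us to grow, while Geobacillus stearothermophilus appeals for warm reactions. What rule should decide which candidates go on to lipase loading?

Base the shortlist on staining both with and without EDTA. As written, your screen would throw out both of your favorites. The tagged domain labels untreated BL21(DE3) and G. stearothermophilus, and it labels neither in 10 mM EDTA. You would be choosing a carrier from an incomplete list.

Take washed, exponential-phase cells of all ten candidates and put each into two tubes. Add probe to 0.16 µM in 50 mM Tris-HCl, pH 7.4, with 10 mM EDTA in one tube only. Leave them for an hour at 37°C, wash twice, and image intact cells without changing the exposure. Run the bare tag as your negative control and the native host as your positive.

Then sort the candidates. Those that label in both tubes stay on the list. Those that label only when untreated show EDTA-sensitive binding and also stay, provided your process can run without EDTA. Those that label only when treated show treatment-dependent binding, so keep them if that treatment suits your process. Drop a candidate for no detectable binding only when both tubes are dark and the host has labeled.

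For any surprising binder, E. coli included, repeat the staining with 0.16 µM of the R240A variant, which fails to label the host. If labeling disappears, that supports anchoring through the binding site. If it persists, note that the attachment may be nonspecific.

Why EDTA abolishes labeling on those two organisms is still an open question. It could strip a ligand from the surface, or tie up cations that attachment needs, perhaps as nonspecific bridges. You don't have to resolve that to choose. Take forward the candidates that label in the condition closest to your process, and measure lipase loading and retention on those in your actual reaction buffer.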